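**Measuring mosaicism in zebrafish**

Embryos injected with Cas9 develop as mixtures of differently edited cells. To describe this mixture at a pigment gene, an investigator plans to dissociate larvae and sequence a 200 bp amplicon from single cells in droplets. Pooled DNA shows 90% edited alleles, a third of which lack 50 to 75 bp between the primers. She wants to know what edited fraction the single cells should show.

She should provisionally expect about 60%. Despite intact primer sites, droplet assays can overlook deletions exceeding roughly 40 bp when the remaining product falls below about 170 bp, as hers do. The larvae would then appear less edited than they are.

For an unvalidated amplicon, multiply bulk editing by the share of edits that are small: 90% × 2/3 = 60%. Support for this estimate is sparse and does not come from fish. She should therefore sequence one suspension both ways, and restore the bulk expectation if long deletions appear in similar proportions.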